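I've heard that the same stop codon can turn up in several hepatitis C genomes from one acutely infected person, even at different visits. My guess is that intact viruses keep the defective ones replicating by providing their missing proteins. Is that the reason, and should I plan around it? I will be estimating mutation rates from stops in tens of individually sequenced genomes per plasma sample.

It does happen, and you should plan for it. Your explanation is possible but has not been demonstrated in hepatitis C. A long-lived replication complex might instead shed dead-end copies. Either would mean one mutation, which is the likely reading at your depth with ordinary error rates, so counting every copy risks inflating your estimate.

Screen for editing hotspots first, because their stops recur independently. Analyse those separately, merging only with evidence of shared descent. Count each other repeat once per person across visits, and give the unmerged rate too.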